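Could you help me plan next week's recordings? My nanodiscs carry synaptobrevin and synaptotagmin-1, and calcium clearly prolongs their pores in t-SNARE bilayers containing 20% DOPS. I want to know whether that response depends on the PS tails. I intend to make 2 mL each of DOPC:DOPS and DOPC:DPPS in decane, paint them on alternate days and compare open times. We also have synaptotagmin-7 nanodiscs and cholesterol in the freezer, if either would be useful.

Make both stocks in water. Decane dissolves DPPS so poorly that a painted film may fail, or may seal with too little DPPS to answer your question. Don't rely on heat or chloroform to rescue it. Keep the composition fixed as well, since unsaturated tails change the packing and about 25% cholesterol removes the barrier DPPS poses to protein insertion.

**Prepare the stocks.** Calculate each mass by multiplying total concentration, volume, mole fraction and molecular weight. For 2 mL at 30 mM, suspend 37.7 mg DOPC in pure water with either 9.1 mg DPPS or 9.7 mg DOPS. Treat both identically from here on.

**Coat the cup.** Combine 5 µL of stock with 1 µL of t-SNARE liposomes at roughly 400 µM lipid and 400 nM protein. You won't need to fuse in liposomes afterward. Pipette this over the aperture and vacuum-dry for 60 minutes with the cup horizontal.

**Form the membrane.** Mount the cup as soon as it dries, and fill it with trans buffer (25 mM HEPES, 10 mM KCl, pH 7.4). The hole will be blocked, so press firmly on top until a little buffer passes. Add cis buffer (25 mM HEPES, 100 mM KCl), then close the hole using a fine brush carrying only decane.

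**Record.** Once the bilayer forms, replace the cis buffer to remove stray lipid and protein. Add nanodiscs only when capacitance shows thinning and the baseline is quiet. Reduce t-SNARE if several pores open.

**Check the response.** At 0.5 mM free calcium, expect synaptotagmin-1 to stabilize pores only in DOPS. Your synaptotagmin-7 should still give roughly tenfold longer openings in DPPS, which helps exclude a dead preparation. Run these checks because support for the method is modest and final composition has not been measured directly. Describe your membranes as nominally 20% PS and decane-containing.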